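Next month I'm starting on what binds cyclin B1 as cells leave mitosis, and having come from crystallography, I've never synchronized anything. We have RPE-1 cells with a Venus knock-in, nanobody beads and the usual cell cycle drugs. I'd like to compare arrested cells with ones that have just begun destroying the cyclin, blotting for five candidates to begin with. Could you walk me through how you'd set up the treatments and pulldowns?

I'd arrest in nocodazole, then trigger synchronous exit with reversine.

1. Start with two subconfluent 15 cm dishes per condition. Give 150 nM palbociclib for 24 hours, then wash thoroughly.
2. Eight hours later, add 100 ng/ml nocodazole for 8 to 10 hours, then shake off the rounded cells.
3. Keep half arrested and give half 1 µM reversine. Harvest when Venus starts falling, timed by pilot imaging (try 10 to 20 minutes). A parallel pair with 10 µM MG132 preserves the cyclin and some complexes but may weaken others, so prioritize the pair without it.
4. Lyse cold in Tris, 150 mM salt and 0.5% NP-40 with protease and phosphatase inhibitors.
5. Bind 1 mg to beads for an hour and wash three times, using untagged cells as background.
6. Blot candidates and CDK1, your positive control, normalizing to recovered cyclin. Don't reject a candidate on MG132 samples alone, even if CDK1 looks good.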